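Why would sound reagents misreport something that is really there? I've been reading about a sugar polymer secreted by diatoms. The enzymes that detect it can give nothing in concentrated, desalted medium, yet work after anion exchange purification. Other sulfated polymers, concentrated along with it, possibly inhibit them.

Then there is the vaccine potency assay in which the preservative thimerosal reaches the antibody plate and lowers the signal, perhaps by harming the reagents. Each sample needs a reference of identical formulation. In both, something travelling with the target changes the response, and a clean standard gives no warning.

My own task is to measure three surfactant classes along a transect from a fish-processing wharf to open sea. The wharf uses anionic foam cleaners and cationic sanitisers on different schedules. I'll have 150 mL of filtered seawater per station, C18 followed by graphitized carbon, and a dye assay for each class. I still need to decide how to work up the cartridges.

I'll be concentrating several substances at once, in shifting proportions, so any interference between them could masquerade as a spatial pattern. Anionics are my equivalent of the unwanted polymers or the preservative, since they mask cationics. I could therefore find the least sanitiser wherever there is most cleaner. Neither paper would have told me the other known effect, which is that cationics push nonionic readings up.

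Matched references won't serve, because I don't know each station's composition. Purification is the idea to borrow, and the cartridges already do part of it, with anionics mostly on C18 and cationics mostly on carbon. I'll elute each with 8 mL of acetonitrile into its own vial, dry it, and redissolve in 4 mL of water. Both extracts get all three assays, because the split is imperfect. I'll check replicate extracts with a cationic spike, and combine nothing until the arithmetic, when I add each class's two amounts and divide by 150 mL.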